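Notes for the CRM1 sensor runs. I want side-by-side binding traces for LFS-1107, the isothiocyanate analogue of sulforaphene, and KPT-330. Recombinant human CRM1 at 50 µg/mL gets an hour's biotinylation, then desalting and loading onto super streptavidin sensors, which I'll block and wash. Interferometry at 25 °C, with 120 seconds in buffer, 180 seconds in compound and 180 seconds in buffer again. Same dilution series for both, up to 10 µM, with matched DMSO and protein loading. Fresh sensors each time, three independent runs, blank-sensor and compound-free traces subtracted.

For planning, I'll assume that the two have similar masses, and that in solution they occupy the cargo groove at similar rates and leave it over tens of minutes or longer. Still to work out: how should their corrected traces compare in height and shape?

Your CRM1 spends an hour being biotinylated, then is desalted, tethered and held at 25 °C. Some molecules may end up with a modified or obstructed groove. However, the usual amine labelling largely spares Cys528, and both compounds meet the same preparation. Losing active protein would shrink both traces together, and changing their ranking would require a selective effect that there's little reason to expect.

The protein then sees compound for just three minutes. The isothiocyanate could attach to cysteines outside the groove, and a blank sensor wouldn't subtract that. To change the comparison, though, it would need to add a sizeable fraction of one extra molecule per CRM1. At a rough rate of 1–10 per molar per second for an ordinary exposed thiol, 10 µM for 180 seconds modifies only about 0.2–2% of each. A handful of accessible cysteines should give a modest addition at the top dose, and much less below it. Groove binding is faster because it holds the electrophile beside its target. A C528S control would test this if you saw unexpected continuing uptake.

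Back in buffer, a bound molecule has little time to leave. A 20-minute half-life gives only about 10% loss over your wash, and an hour gives about 3%, which is easily obscured by drift.

On your assumptions, expect similar heights and shapes: a concentration-dependent rise, levelling off if occupancy nears saturation, followed by an almost flat dissociation phase. Both signals will be small, since a compound of around 400 Da adds only about 0.3% to CRM1's mass, or roughly 0.01–0.02 nm for several nanometres of loading. That wash won't distinguish slowly reversible from irreversible binding, so don't rank the compounds by fitted off-rates or KD values.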